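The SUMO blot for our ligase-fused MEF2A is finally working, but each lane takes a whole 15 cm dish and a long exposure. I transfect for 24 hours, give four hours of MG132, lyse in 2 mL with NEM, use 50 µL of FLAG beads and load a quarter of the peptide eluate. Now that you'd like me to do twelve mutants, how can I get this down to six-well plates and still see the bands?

A six-well has about a fifteenth of the area, so you need to recover most of that by wasting less. Loading the whole IP gains fourfold, and eluting in SDS often gains more, since peptide elution is incomplete.

If your ligase is the ZNF451 module, try dropping the MG132 too. It can lower the modification, probably by draining the free SUMO2/3 the module needs. That doesn't hold everywhere, so check it for MEF2A.

Lyse each well in 100 µL of 1% SDS buffer with 20 mM fresh NEM, heat at 95°C to kill the SUMO proteases, sonicate, and dilute tenfold in Triton buffer. Bind to 10 to 15 µL of FLAG beads, elute in 25 µL of hot nonreducing sample buffer, add DTT after removing the beads, and load everything. Rabbit anti-SUMO avoids detecting the mouse heavy chain.

I'd also harvest at 40 to 48 hours, wet transfer the large conjugates overnight, and use a high-sensitivity ECL substrate.

Before doing all twelve, run the parent fusion from one, two and three wells beside your usual prep, with unfused MEF2A as the negative. Include matched wells with and without MG132, and keep it only if it helps. Choose a scale where the parent is strong enough that you could still see a fivefold drop, and normalize to FLAG in the IP.

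If it's still faint, cotransfect HA-SUMO2 and blot for HA, though extra SUMO can mask modest differences. If you need endogenous SUMO, 6 cm dishes are a manageable fallback.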